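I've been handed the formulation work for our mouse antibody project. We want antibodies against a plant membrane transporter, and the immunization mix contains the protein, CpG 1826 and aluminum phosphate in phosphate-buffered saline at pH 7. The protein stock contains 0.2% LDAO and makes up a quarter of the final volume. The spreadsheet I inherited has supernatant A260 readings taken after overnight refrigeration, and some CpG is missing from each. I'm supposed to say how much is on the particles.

I should start by adding up the detergent. A quarter of 0.2% is 0.05%, assuming no other stock contributes. That much LDAO can pull free CpG out of solution, probably by precipitating it, even in neutral saline that looks clear. Aluminum phosphate ought to repel CpG, so detergent is my first suspect. Simply leaving out the aluminum won't give me a safe reference, because that tube could lose CpG too.

The evidence is thin, labs disagree, and my oligonucleotide may behave differently, so I need to test this myself.

The essential experiment is aluminum-free CpG with no LDAO, with 0.05% and with the stock buffer's full 0.2%, all in replicate at pH 7. I'll copy our mixing, overnight refrigeration and spin, then read A260 against matched blanks. The factor of 25.6 belongs to CpG 1018, so I'll use our supplier's coefficient. Recovery is each supernatant concentration divided by the detergent-free one. If it's low, I'll drop buffer components one by one to confirm the culprit.

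Only where recovery is complete within replicate error will I add aluminum and calculate the bound fraction as 1 − (supernatant concentration/control concentration). The same restriction goes for any isotherm. I'll also measure the adjuvant's zeta potential without CpG, since substantial binding to a negative surface would need explaining, although a little could be real.

If LDAO is responsible, I'll find out how little the transporter needs to stay soluble. CpG alone may be fine at around 0.004%, but mixtures with protein can lose it even below that. I'll therefore recheck the complete mix, both fresh and stored.

If the protein needs its detergent, I could first adsorb CpG to aluminum hydroxide in about 2 mM phosphate, starting with 0.3 mg/mL CpG and 0.75 mg/mL adjuvant, and add protein afterward. Bound CpG appears to be protected. Phosphate must stay low, because high levels turn that surface negative too.

For now, I'm marking the spreadsheet's values as unverified.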